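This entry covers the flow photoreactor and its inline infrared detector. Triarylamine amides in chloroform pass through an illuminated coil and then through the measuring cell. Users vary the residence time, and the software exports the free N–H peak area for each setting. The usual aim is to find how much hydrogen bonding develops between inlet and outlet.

Most users first convert all lost area into bonding. After photo-oxidation, that gives only an upper limit, because a few percent of radical cations can perturb several times as many molecules, apparently by mixed-valence association.

1. Measure the feed immediately beforehand and run a matched lamp-off control, since ageing and temperature also affect assembly.

2. Calculate α = 1 − A/(cℓε) from free N–H area, total molecular concentration, path length and the neutral monomer's integrated absorptivity. Label outlet values and increases "at most", because the true gain may be zero.

3. Exclude bands near 3200 and 1566 cm⁻¹ as evidence of bonding, because oxidised species absorb there.

4. Compare normalised N–H loss, 1566 cm⁻¹ and 820 nm signals, and TEMPO-calibrated EPR across residence times. Agreement implicates oxidation and checks assignments whose support is still limited.

5. Report radical content without subtracting it, since subtraction misses affected neutral molecules.

6. Claim assembly only when 3290 and 1655 cm⁻¹ bands exceed the control and structural measurements agree. Test the outflow promptly, because radicals decay.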